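Particles of the expected diameter, a polymer chemist might think, mean that a nanogel synthesis has worked. But some chains huddle together in hot water whether or not they have been chemically tied. Cool the flask and the particles can vanish, possibly because the linking reagents never got inside.

A fly geneticist can be similarly reassured by cones of actin sweeping along bundles of developing sperm. The cones should leave each sperm in its own membrane, but can make the journey with that job undone. Both observers have seen something that accompanies success without guaranteeing it.

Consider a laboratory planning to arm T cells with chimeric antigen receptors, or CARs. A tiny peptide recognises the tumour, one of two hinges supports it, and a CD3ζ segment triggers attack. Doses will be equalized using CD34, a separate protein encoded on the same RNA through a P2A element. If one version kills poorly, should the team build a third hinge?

These doses depend on a companion of the working part, and companions can look healthy when the work has stalled. CD34 corresponds to the hot particle or the sweeping cone, and a stock of receptor to the finished product. Counting one as the other could make a shortage look like bad design.

The resemblance supplies no mechanism, and none is known, but one of two sister constructs can produce abundant marker with next to no CAR. Because tiny peptides are hard to stain, the team should run a western blot for the internal portion of CD3ζ before equalizing anything else. The cells' own version appears near 16 kDa, and the receptor higher up. If only that upper band is missing, they should sequence the construct and retry the same hinge without the marker cassette.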